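When profiling endogenous peptides in wound fluid, it is natural to denature the sample in 6 M urea, pass it through a 30 kDa filter and treat the filtrate as the fluid's peptide content. Urea alone, however, gives only a few bands on a silver-stained Tricine gel. Adding 0.05% RapiGest or 0.1% trifluoroacetic acid (TFA) before filtration gives a richer pattern. The shortfall extends to LC-MS/MS, where urea alone yields fewer peptides and proteins than urea with either additive.

The additives may free peptides that are poorly soluble or bound to retained proteins, but this mechanism isn't established, and some extra peptides could instead arise from proteolysis during preparation.

Use urea with RapiGest as the default:

1. Mix 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest at 0.05% final concentration. Use the full volume, as 25 or 50 µL gives fewer identifications. TFA at 0.1% can replace RapiGest, giving a similar protein count but roughly a sixth fewer peptides.
2. Incubate for 30 minutes at room temperature.
3. Spin through a rinsed 30 kDa regenerated cellulose filter at 14,000 g for 30 minutes. Wash with 100 µL of extraction buffer and pool the filtrates.
4. Inspect the filtrate on a silver-stained 10–20% Tricine gel. Acidify a separate portion, desalt it on StageTips and run LC-MS/MS without digestion. Expect a few thousand peptides.

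Duplicate filtrates can look identical on a gel yet share only about three-fifths of their identified peptides, so replicate before calling a peptide absent.

The advantage over urea alone holds for frozen, sterile acute wound fluid. RapiGest extraction also works on dressing extracts from healing or infected surgical wounds, using 280 µg of protein in 100 µL and spinning at 10,000 g. Start with it for chronic wound fluid too, though the gain isn't established for that fluid or for dressings. Don't assume it carries over to other membranes or sample types, where urea alone may be adequate. Healthy plasma gives fewer bands than wound fluid even with RapiGest.

To check the extra bands, filter aliquots of one fluid in urea alone, urea with RapiGest, and urea with RapiGest after treatment with broad protease inhibitors. Run equal volumes on one gel beside an inhibitor-only blank. Enrichment that persists with inhibitors points to better extraction rather than new cleavage.

If wound fluid filtered in urea alone gives a sparse gel, re-extract it with 0.05% RapiGest before concluding that it contains few peptides.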